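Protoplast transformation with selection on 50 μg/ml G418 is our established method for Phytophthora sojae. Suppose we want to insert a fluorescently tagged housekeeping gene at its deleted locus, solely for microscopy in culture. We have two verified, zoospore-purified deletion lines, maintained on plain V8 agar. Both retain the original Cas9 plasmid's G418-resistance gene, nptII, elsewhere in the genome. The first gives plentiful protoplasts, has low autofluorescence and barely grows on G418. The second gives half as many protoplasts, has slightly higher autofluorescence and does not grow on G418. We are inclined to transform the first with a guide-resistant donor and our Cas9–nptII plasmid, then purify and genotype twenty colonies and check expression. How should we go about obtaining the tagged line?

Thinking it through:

Barely growing on G418 is still growing, and that bothers me in a line that carries nptII. Why would it be sensitive at all? Most plausibly the gene has become silenced or weakly expressed during maintenance without drug. Silencing can reverse, and the first line's slight growth suggests that some resistance remains.

Would that matter during transformation? A growth test challenges one piece of mycelium, whereas transformation challenges a huge number of separately regenerating protoplasts. If, for illustration, a hundred thousand regenerate and one in a thousand expresses the old gene well enough, I get a hundred colonies that took up nothing. True transformants are rare, and only some carry the correct insertion, so all twenty picks could be background. Genotyping would expose that, but only after the purification work, and it would not supply the missing line.

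Is the second line's lower yield a comparable cost? It is only twofold, and preparing twice as much mycelium makes it up. Scaling up the first line, by contrast, multiplies false and true colonies together. What about the extra autofluorescence? Housekeeping proteins are generally well expressed, so a slight rise in background is unlikely to hide the tag.

Can I trust the second line's sensitivity, then? Not entirely, since it also retains nptII, and protoplasting and regeneration might reactivate it in a few cells. Its lack of growth makes it the better prospect, but the informative test is whether its regenerated protoplasts survive selection without new DNA.

My choice is the second line, with more starting mycelium, and I am fairly confident that cleaner selection is worth its small drawbacks. I would transform it with the guide-resistant donor and Cas9–nptII plasmid, carrying an equal no-DNA aliquot through the same regeneration and 50 μg/ml G418 selection. Provided that control stays essentially blank, purify and genotype the twenty colonies and check expression as intended.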